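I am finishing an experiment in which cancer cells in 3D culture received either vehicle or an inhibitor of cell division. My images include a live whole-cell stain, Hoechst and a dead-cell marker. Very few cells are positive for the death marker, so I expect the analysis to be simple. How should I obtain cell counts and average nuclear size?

A quick nuclear count could overstate cell loss and understate nuclear damage. Treated cells can lose their Hoechst signal while still excluding the death marker, so your low death count offers no reassurance. With a drug like FDI-6 at high dose, about half could vanish from the analysis.

Build your objects from the whole-cell channel, without using nuclei as starting points, and add the dead cells. Treat clumps you cannot divide as colonies with their own tally. Next, find DNA separately, keeping small fragments, and allocate it to the enclosing bodies. Retain every body, including those with nothing allocated.

For each culture, give the cell total, the share with fragmented nuclei, and f, the share with no detectable nucleus. Average nuclear size only where it is measurable, and always quote f with it.

That estimate of half has narrow support, so measure your own. Confirm that vehicle gives f close to zero and that missing nuclei are not in another plane. Try a second DNA dye after fixation before concluding that the DNA is gone.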